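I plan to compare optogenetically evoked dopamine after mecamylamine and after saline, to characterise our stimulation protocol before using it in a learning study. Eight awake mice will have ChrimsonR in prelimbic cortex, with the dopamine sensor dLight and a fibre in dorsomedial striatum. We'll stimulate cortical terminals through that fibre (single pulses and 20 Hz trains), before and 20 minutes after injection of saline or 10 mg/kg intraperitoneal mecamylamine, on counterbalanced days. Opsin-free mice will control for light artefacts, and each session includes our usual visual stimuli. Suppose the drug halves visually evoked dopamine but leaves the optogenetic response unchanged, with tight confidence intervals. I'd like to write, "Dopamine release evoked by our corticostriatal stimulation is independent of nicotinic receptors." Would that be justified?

The claim requires that the nicotinic receptors available to the stimulation were blocked, and that a resulting fall in dopamine would have been visible.

Light first excites cortical terminals, which release glutamate. This can recruit cholinergic interneurons, whose acetylcholine triggers release through nicotinic receptors on dopamine axons. Spikes can also travel backwards and reach the midbrain through collaterals, so both nicotinic and non-nicotinic routes are plausible.

At the readout, opsin-free mice cover light artefacts and responses to seeing the stimulation light. Saline days cover bleaching and rundown. Sensor saturation is unlikely to hide a change for single pulses, provided trains give larger signals.

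That leaves the blockade. Mecamylamine enters the brain, 10 mg/kg is a large dose, and the halved visual response shows that it was active during recording. However, the visual signal passes through the retina, central visual relays and midbrain, all of which contain nicotinic receptors. Ganglionic block can also alter pupil size, blood pressure and behavioural state. The visual response could therefore halve without adequate blockade of dopamine axons beneath the fibre.

Even substantial local blockade might not suffice. An optogenetic pulse can synchronise many interneurons, producing an acetylcholine surge well above that needed to fire dopamine axons. The remaining receptors could then sustain a full response while a weaker sensory response falls. Mecamylamine is non-competitive, but that does not remove this safety margin, and single pulses can be just as synchronous as trains. Tight confidence intervals cannot distinguish this situation from true independence.

The proposed sentence would therefore not be justified. Establishing independence would require local antagonism, for example with dihydro-β-erythroidine, shown to abolish comparably strong interneuron-driven release at the recording site. The planned experiment supports this wording: “Dopamine evoked by our corticostriatal stimulation was unchanged by systemic mecamylamine (10 mg/kg), which halved visually evoked dopamine; a contribution from striatal nicotinic receptors is not excluded.”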